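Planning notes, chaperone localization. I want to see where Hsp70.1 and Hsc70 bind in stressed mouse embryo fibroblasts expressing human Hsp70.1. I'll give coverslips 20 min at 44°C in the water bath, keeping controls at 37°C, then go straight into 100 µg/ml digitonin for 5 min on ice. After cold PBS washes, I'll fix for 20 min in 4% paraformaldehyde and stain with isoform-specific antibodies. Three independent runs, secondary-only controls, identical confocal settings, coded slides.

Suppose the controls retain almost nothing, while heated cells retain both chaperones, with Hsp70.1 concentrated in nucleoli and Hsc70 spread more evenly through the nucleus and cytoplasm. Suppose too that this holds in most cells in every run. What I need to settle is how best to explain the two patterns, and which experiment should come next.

The best explanation is that heat shock recruits both chaperones from a soluble pool onto extraction-resistant sites, most likely unfolded proteins, and that the two prefer different clients or co-chaperones. Hsp70.1 favours nucleolar sites, while Hsc70 binds more widely. Next I'll make tagged domain swaps between them, to find which region carries the nucleolar preference.

The controls show that both proteins normally wash out after digitonin, so retention reflects a heat-induced association. Could the chaperones simply have denatured and precipitated? That would require bulk unfolding at 44°C, yet nucleotide-bound Hsp70s stay largely folded and active at this temperature, and it is their heat-sensitive clients that become insoluble. Precipitation also gives a poor account of why one of two close relatives should collect in nucleoli in run after run. Recruitment to damaged proteins is their normal behaviour, and nucleoli are rich in heat-sensitive material, so I'll proceed on that basis.

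I'll exchange the ATPase domains and the substrate-binding regions, including the more divergent C-terminal tails, and express the chimeras at similar levels beside both tagged parents. Heating, extraction and coded imaging will stay the same, with the nucleolar-to-nucleoplasmic intensity ratio as the readout. If the pattern follows the substrate-binding region, that points to client selection or C-terminal partners, which a tail-only swap can help separate. If it follows the ATPase domain, I'll look at the co-chaperones that bind there.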